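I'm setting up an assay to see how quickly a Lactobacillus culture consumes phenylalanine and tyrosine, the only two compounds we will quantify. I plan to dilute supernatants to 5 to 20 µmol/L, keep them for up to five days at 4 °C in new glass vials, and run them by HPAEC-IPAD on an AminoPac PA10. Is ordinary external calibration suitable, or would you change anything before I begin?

Go ahead with external calibration and the vials you have. Unwashed glass, at least from one supplier, adds an early peak that grows in storage and inflates dilute arginine readings, because arginine is barely retained on this column. You are measuring only phenylalanine and tyrosine, which elute much later, so that peak will not enter either result. Bracket your concentration range with standards, include your routine blank, and correct for dilution. Then calculate the consumption rates from the concentrations over time, as you planned.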